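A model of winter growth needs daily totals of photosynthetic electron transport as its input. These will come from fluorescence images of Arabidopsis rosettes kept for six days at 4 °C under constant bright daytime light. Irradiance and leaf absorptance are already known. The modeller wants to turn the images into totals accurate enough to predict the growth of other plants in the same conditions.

A saturating pulse briefly closes the PSII centres, raising fluorescence from F′ to Fm′ and giving ΦPSII = (Fm′ − F′)/Fm′. With irradiance I, absorptance a, and half the absorbed light assumed to reach PSII, readings Δt seconds apart give

Daily transport ≈ 0.5 × a × I × Σ(ΦPSII × Δt).

Numerically, shrinking Δt improves the sum. However, each term requires another pulse, so

Observed ΦPSII = undisturbed ΦPSII − D,

where D is inhibition left by earlier measurements. The total therefore falls short by 0.5 × a × I × Σ(D × Δt), a bias that averaging cannot remove. Although pulses supply few photons, D can become substantial at intervals under an hour, perhaps because cold slows repair.

Hence start with Δt = 3,600 seconds. Keep any daytime dark relaxation near two minutes, since longer darkness can disturb the plants as well.

The size of D is not established, so check it using matched plants pulsed only before dawn. Compare Fv/Fm every day and ΦPSII in one final reading, and increase Δt if the hourly plants show a deficit.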